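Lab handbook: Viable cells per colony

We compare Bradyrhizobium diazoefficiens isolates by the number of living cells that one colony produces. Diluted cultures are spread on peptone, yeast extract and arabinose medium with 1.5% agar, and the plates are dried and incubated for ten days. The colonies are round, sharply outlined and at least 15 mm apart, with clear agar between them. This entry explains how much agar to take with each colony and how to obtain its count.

Take the colony with a narrow margin and treat its visible outline as its boundary.

Clear agar needs its own survey when motile cells are grown in soft agar, around 0.35%. Cells can then swim through the gel, and agar several millimetres outside a Bradyrhizobium colony can hold roughly 10⁷ CFU/ml. These plates contain 1.5% agar, whose mesh is too tight for swimming. The cells grow on the surface where they were deposited, so the ordinary procedure is right.

1. Choose at least three well-separated colonies per isolate and record their diameters. Separate colonies show the biological variation, which repeated drops from one tube cannot.
2. Cut out each colony on a shallow plug with about 1 mm of margin. The margin simply keeps the blade from clipping the rim.
3. Put the plug in sterile diluent and bring the total volume to 1 ml. A known volume lets you convert the result to cells per colony.
4. Vortex for 30 seconds, shake for 10 minutes and vortex again. Check that the growth has dispersed, because a clump gives only one colony and lowers the count.
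5. Make tenfold dilutions to 10⁻⁷, changing tips each time to avoid carrying extra cells down the series.
6. Plate three 20 µl drops of each dilution, along with drops of diluent alone to check sterility.
7. Count after about five days, since this organism grows slowly. Use a dilution with roughly 5 to 30 separate colonies per drop.
8. Divide the mean count by the product of 0.02 ml and the dilution, then multiply by the 1 ml suspension volume. This gives CFU per original colony.

Report the mean and spread for each isolate. There is no need to sample outward through the clear agar or to correct for cells beyond the rim.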